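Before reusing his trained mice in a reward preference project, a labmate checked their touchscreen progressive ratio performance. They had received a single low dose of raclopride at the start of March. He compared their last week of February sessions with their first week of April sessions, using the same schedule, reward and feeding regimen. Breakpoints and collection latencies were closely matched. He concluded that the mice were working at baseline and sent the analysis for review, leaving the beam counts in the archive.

His reading is sound. Steady task performance can mislead when animals are tested under a dopamine antagonist, because spontaneous activity may fall at an exposure that spares well-trained, cued actions. In that setting, beam-break rates are needed before anyone calls the drug inactive. Here, the April sessions came about a month after one dose of a short-acting drug that clears within hours. Neither set of sessions involved dopamine blockade, so the ordinary baseline comparison answers his question.

He can finish it in the usual way.

1. Confirm from the records that body weights, testing times and chamber assignments were comparable in the two weeks. Remove sessions only for documented faults, such as a blocked reward line.

2. Take the last completed response requirement as each session's breakpoint, and average it across each week for each mouse. Summarise collection latency with a median, since occasional long pauses distort a mean.

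3. Subtract each mouse's February value from its April value. Report the average difference and its confidence interval, treating the mouse as the unit of analysis.

4. Compare that interval with the laboratory's normal tolerance for baseline drift. An interval lying within the tolerance is better evidence of stability than a nonsignificant test alone.

5. Plot the April sessions in order, and give further baseline sessions to any mouse whose performance is still rising or falling.

6. Use the April values to balance the new groups, and record the earlier raclopride dose in the animals' histories. Give the new project its own control sessions, because breakpoints can shift between experiments.

Provided these routine checks are satisfactory, the mice can move on to the preference project. His conclusion stands as written, and he does not need to retrieve the beam counts to support it.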